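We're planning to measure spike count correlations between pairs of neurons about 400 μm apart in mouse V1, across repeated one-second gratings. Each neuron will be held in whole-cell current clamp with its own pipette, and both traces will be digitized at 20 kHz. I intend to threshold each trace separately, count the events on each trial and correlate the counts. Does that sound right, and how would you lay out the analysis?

Yes, threshold each trace separately. The setting where that causes trouble is unsorted extracellular recording with Utah arrays in macaque V1. There, many crossings coincide within ±0.5 ms and correlations are broadly higher unless the voltages are first whitened across channels. Your recordings are whole-cell, so each action potential is tens of millivolts tall and belongs to an identified neuron. It dwarfs any shared background or crosstalk, and you have no need to whiten.

Here is how I would proceed.

1. Record both cells and the stimulus markers on the same clock, so that the counting windows match.
2. Set your acceptance criteria in advance for resting potential, access resistance and spike height. Keep the trials in which both cells meet them, because two cells deteriorating together can look correlated.
3. Choose a detection level for each cell that sits well above its synaptic potentials and below its spike peaks. Around −10 mV usually serves, and a look at the trace will confirm it.
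4. Count one spike per upward crossing, timed at the peak. Require the voltage to fall back below the detection level before accepting another.
5. Sum each cell's spikes over the same one-second window on every trial.
6. Within each grating condition, subtract each cell's mean count and divide by its standard deviation. This keeps similar tuning from being counted as shared variability. Omit conditions in which either cell's count never varies.
7. Pool the standardized counts and calculate the Pearson correlation for each pair. Report firing rates and trial numbers alongside it, since sparse firing and short recordings affect the estimate.
8. Resample trials to obtain an interval for each pair, and account for pairs from the same mouse in the group summary.

Keep the detection method you proposed and use those counts for your correlations.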